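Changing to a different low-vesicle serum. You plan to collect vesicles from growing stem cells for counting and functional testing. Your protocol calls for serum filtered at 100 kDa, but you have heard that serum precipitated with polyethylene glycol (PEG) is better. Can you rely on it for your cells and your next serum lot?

Filtered serum lacks most of its protein and can slow growth despite normal viability. PEG removes a similar share of particles and preserves adipose stem cell growth, but success with other cells or lots is not guaranteed, and carryover could affect your assay. Hold serum in 10% PEG 6000 overnight at 4°C, spin at 1,500 × g for 30 minutes, then sterile-filter the supernatant for use at 5%. Compare cell counts against untreated serum and run a PEG-only assay control. Ultracentrifuge diluted serum if either check fails, and switch to PEG if both pass.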